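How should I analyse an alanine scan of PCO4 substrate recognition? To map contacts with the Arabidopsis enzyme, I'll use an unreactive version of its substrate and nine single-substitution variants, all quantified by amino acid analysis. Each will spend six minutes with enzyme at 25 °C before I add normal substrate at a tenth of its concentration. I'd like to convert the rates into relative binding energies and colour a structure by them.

Best answer: Unequal peptide stocks often spoil these scans, but amino acid analysis takes care of that. Your conversion also assumes that a competitor does nothing except occupy a site, although you let it act on the enzyme in advance. When a protein retains some memory of a previous occupant, activity stops being a simple measure of occupancy.

Unreactive mimics given to PCO4 beforehand can boost its rate several-fold over vehicle, probably by leaving it in a more active form. A variant that binds and primes could therefore give a faster rate than one that hardly binds. You might colour a dispensable residue as an essential contact, and rates above vehicle would yield no meaningful binding energy at all.

Collect the competition data by mixing each variant with substrate first, so the enzyme encounters them simultaneously. Try final concentrations of 200 µM variant, 20 µM substrate and 0.1 µM enzyme. Keep the six-minute preincubation as a second dataset, with vehicle and unrelated-peptide controls for each order. Fit the early linear portion of every time course and divide by the appropriate vehicle rate.

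Plot the two sets of ratios separately, and follow up variants that inhibit with titrations using simultaneous addition. Because that order doesn't always abolish enhancement, a ratio near one cannot establish a lost contact. Label your map as inhibition on simultaneous addition, and use a direct binding measurement if you need energies.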